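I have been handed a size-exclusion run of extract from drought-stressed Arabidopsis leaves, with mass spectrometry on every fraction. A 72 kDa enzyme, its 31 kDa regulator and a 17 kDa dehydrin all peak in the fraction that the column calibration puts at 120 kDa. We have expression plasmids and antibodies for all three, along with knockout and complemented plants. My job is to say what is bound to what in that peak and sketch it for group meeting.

These profiles arise because a column sorts particles by their size in solution, and the spectrometer then lists everything that landed in each tube. As in a native-gel band, unrelated particles can arrive together.

So I shouldn't be persuaded by 72 + 31 + 17 = 120. Dehydrins are disordered. This one could make a true three-part complex elute far earlier than its mass predicts. It might also associate with itself and reach my fraction with no partner. I need to measure where each possibility elutes.

First, I'll write out the candidates: free proteins, self-oligomers, pairs and the trio.

Second, I'll run each purified protein alone at several dilutions, on the column and on native and SDS gels. Several native species that reduce to one SDS band would suggest self-association.

Third, and most important, I'll reconstitute the complexes, confirm what they contain, and run them cold on the same column in the extract buffer. Those become my calibration. If any were membrane proteins, I would also match detergent and lipid, or spike them into extract, before excluding anything.

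Fourth, I'll blot the entire elution for all three proteins, compare the extract's dehydrin profile with the pure one, and set aside candidates whose standards elute elsewhere.

Fifth, I'll compare knockout and complemented plants. Dehydrin that stays in this fraction without the enzyme probably isn't there as its partner. I'll measure expression too, since overproduction could create oligomers.

Sixth, I'll test whether co-immunoprecipitation tracks the proposed peak across those plants.

In my sketch, proteins will touch only where elution and binding agree. The rest go separately, with inferences labeled. Even a matching position could hide an extra partner. Reports of such shifts differ between labs, and there is no general correction for disorder, so my own standards must show whether it matters here.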